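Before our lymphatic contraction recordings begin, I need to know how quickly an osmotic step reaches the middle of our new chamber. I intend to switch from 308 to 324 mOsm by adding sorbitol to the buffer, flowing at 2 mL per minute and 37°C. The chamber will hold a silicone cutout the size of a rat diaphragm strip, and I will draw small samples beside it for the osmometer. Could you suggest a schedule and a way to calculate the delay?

Most people would add sorbitol, switch the reservoirs and follow the osmometer readings, and that is the right approach here.

Sorbitol is a problem when the readout is the beating of living rat diaphragm lymphatics. It slows those vessels even at constant osmolarity, so its own effect becomes mixed with the osmotic response. Your chamber contains silicone, and your readout depends on the concentration of dissolved particles. There are no contractions for either sorbitol or the buffer's glucose to suppress.

1. Divide a batch of 308 mOsm buffer in two. Add about 16 mM sorbitol, or 2.9 g per liter, to one portion, and read both on the osmometer.
2. Position the cutout, set the usual bath depth, and run the starting buffer at 2 mL per minute until the chamber is steady at 37°C.
3. Take a starting sample, switch reservoirs and start the timer.
4. Sample from the same spot every 15 seconds for two minutes, then every 30 seconds until ten minutes have passed. Cap the tubes as you go, and extend the run if the readings have not leveled off.
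5. Convert each reading to the fraction exchanged, using F = (sample reading − starting reading) / (test reservoir reading − starting reading).
6. Plot F against time. The first sustained rise marks the transit delay, and the point where F reaches 0.9 gives the time to 90% exchange. With your nominal solutions, that is about 322 mOsm.
7. Return to the starting buffer and repeat twice, then average the three runs.

Go ahead with sorbitol as planned, and enter the mean transit delay and 90% exchange time in the chamber's operating notes, together with the flow rate.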